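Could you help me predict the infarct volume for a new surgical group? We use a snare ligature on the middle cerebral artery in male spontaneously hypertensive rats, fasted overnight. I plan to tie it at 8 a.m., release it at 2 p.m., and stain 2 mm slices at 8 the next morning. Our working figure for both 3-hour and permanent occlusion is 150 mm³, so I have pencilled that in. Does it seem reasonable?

Your 2 p.m. release comes 6 hours after onset, late enough for reflow itself to enlarge the lesion. Pencil in about 225 mm³, or 1.5 times your permanent figure. Agreement between 3-hour and permanent occlusion shows that salvage is over, but it puts no upper limit on later damage.

This estimate has a narrow basis, and results elsewhere are mixed, so check it as follows.

1. Randomize pilot rats to permanent occlusion or 6-hour release, and add shams.
2. Match anesthesia and food access. Measure glucose before release, because it climbs if fasted rats eat between operations.
3. Watch the artery refill, and keep your collection time at 24 hours after onset for everyone.
4. For each slice, subtract surviving ipsilateral area from contralateral area. Multiply by 2 mm and sum, recording swelling separately. Expect the excess to survive this correction.

If the released rats do worse, look for greater swelling and undamaged shams before doubting your surgery. If the groups come out equal, verify that flow really returned.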